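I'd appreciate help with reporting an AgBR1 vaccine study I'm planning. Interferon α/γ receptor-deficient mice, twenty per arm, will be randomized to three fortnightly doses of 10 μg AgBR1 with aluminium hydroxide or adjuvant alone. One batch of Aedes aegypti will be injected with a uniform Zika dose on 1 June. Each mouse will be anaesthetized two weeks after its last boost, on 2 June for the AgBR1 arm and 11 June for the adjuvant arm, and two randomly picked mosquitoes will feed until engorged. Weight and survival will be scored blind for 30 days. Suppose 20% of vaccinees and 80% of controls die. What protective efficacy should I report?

Let's follow the virus from its injection on 1 June. It lands in the mosquito's body cavity, bypassing the midgut, but it must still infect tissues, replicate, invade the salivary glands and enter saliva. That takes several days. On 2 June, when we expose the vaccinees, it has barely started, and the saliva should contain little or no infectious virus. By 11 June, when we expose the controls, it has had ten days and the glands should be heavily infected. Engorgement tells us that a mosquito took blood, but says nothing about the virus it delivered.

We might also worry that individual mosquitoes differ by chance. With uniform injection, random picking and two bites on each of twenty mice per arm, that alone would be very unlikely to give 20% versus 80% mortality. The timing difference, however, is systematic, probably spans orders of magnitude in dose, and favours every vaccinee. It could produce the whole gap with a useless vaccine. Even four deaths would be surprisingly many after day-one bites, so we would check that Zika caused them.

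The arithmetic gives 1 − 0.20/0.80 = 75%, but we should not report that as protective efficacy, because this design cannot separate vaccination from challenge dose. We should align the vaccination schedules and challenge both arms, interleaved, on the same day, such as 11 June. If two dates are necessary, we balance both arms across them and use mosquitoes with equal incubation times, checking salivary gland viral load after feeding.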